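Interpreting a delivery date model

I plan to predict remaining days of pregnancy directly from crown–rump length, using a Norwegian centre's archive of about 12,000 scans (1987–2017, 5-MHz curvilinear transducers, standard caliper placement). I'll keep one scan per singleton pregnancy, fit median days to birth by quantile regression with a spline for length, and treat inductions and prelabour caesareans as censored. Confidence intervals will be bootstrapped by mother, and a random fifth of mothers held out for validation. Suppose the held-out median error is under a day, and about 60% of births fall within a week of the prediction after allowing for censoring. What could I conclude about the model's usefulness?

Crown–rump length is a simple distance between two landmarks, and it increases by roughly 1.5–2 mm a day late in the first trimester. It therefore fixes developmental age closely, leaving natural variation in the onset of labour as the main source of prediction error.

Thirty years of changing scanners and operators could introduce drift, which a random holdout would average over. But with the same transducer type and caliper convention, a plausible shift of a millimetre would move predictions by only about half a day. The main change in practice, more inductions and planned caesareans, is handled by censoring. Any remaining drift should be slight beside a spread of a week or more.

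You could conclude that the model is well centred and useful for estimating spontaneous delivery dates in this population, without needing a menstrual date. The median error shows little systematic bias, while the 60% figure describes individual precision, which is about what biology allows. Give women the predicted date, explaining that about four in ten will deliver more than a week from it.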